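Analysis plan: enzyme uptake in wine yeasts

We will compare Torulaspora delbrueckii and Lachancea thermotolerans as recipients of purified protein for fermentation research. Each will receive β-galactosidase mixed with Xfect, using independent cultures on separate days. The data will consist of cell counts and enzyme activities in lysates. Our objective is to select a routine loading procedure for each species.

The customary approach, making spheroplasts and delivering in PBS, commits to wall removal without checking the need and leaves the buffer unexamined. Xfect delivers β-galactosidase into intact Saccharomyces cerevisiae and Candida utilis, with combined surface and internal activity similar to that of spheroplasts. In C. utilis, early-log cells in salt-free MES more than double the standard PBS total. Our species may respond similarly.

The primary comparison will therefore use intact cells, collected below OD600 1, in either PBS or salt-free 10 mM MES, pH 6.0. Cell density, enzyme dose and exposure will be matched, and each condition will have a protein-only control.

Samples will receive 1% trypsin in PBS for 5 minutes at 37°C before washing and lysis. The endpoint will be activity per cell minus that of the control, reported as internal activity without assigning a compartment.

Inadequate delivery in both buffers will trigger a comparison of intact cells and spheroplasts in a shared, osmotically supported buffer, using the same endpoint. Otherwise, we will adopt intact cells in each species' better buffer.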